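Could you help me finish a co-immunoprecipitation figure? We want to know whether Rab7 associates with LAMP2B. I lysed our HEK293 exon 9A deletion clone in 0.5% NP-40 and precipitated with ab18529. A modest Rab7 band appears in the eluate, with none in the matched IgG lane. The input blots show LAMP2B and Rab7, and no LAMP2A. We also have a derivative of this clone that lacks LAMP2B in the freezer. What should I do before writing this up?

Thaw the derivative and run the same pulldown on both lines side by side. This ordinary knockout control tells you whether Rab7 recovery requires LAMP2B.

Weak partners obtained with ab18529 are ambiguous in cells that contain LAMP2A, because the antibody can collect that isoform along with its associated proteins. Your clone lacks exon 9A, and the input confirms that LAMP2A is gone. It therefore cannot be supplying your Rab7, and you can keep your antibody and proceed normally.

1. Use equal amounts of lysate from each line, with your current buffer and matched IgG.
2. Blot inputs and eluates for LAMP2B and Rab7 at unsaturated exposures, checking that both lines start with comparable Rab7.
3. Repeat with independently prepared lysates.

If Rab7 consistently exceeds the IgG background and drops to that background in the derivative, report that it co-precipitates with LAMP2B in this clone. Give the genotype in the legend. As with any co-immunoprecipitation, describe the result as an association, since another protein could bridge the two.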